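When a probe fails to stick, what have you learned? Take Siglec-1, an immune receptor that grips sugars on its own cell. One antibody undercounts it, probably because those sugars get in the way. Clip them off and staining rises, as though the cell had made more receptor.

Or take yeast displaying a protein that grabs the ends of chitin chains. They can ignore beads made of chitin, probably because too few ends are within reach. Partly digest the beads and the cells attach. In both cases there is plenty of material, and binding reports only what is accessible.

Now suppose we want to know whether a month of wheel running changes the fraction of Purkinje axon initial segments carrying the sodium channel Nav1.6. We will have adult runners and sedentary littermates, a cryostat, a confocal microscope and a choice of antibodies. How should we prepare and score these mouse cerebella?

Our channel, like the receptor and the chitin, counts only if a probe can reach it. The likely obstacle this time is the fixative. Paraformaldehyde can make segments that contain channel look empty, probably by masking, and a weak antibody can too. If one group suffers more, we invent an effect of exercise.

No enzyme is called for here, because we get to choose the fixative. An apparent mutant deficit can disappear with glyoxal and a better antibody, although nobody knows how much each contributes. So perfuse with PBS, then 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, and postfix overnight. Pilot the antibody, aiming for nearly all control segments positive. Find segments by Kv1.2 in the pinceau, the basket cell terminals around each one, because ankyrin-G lights up too much of the granule layer. Check that both groups have pinceaux, then calculate each mouse's positive percentage.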